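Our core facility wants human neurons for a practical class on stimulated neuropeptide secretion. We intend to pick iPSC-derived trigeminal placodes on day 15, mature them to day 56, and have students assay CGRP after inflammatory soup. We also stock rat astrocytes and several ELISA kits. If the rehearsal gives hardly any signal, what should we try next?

Before changing kits, look at where your precursors lose their original company. Neighbouring cells can steer development, and once they are removed, a better assay cannot recover a product that is no longer made.

Picking discards the flat cells around your placodes, which probably provide a still unknown fate signal. The neurons then lose CGRP, and you could waste weeks troubleshooting detection. Rat astrocytes restore expression and basal secretion, but not the response to soup that your class needs.

Start a fresh differentiation and retain its own flat cells, since those mixed cultures do respond. Around day 15, take the whole dish gently to single cells with Accutase. Plate 200,000 total cells/cm² on Matrigel in maturation medium with 2 µM forskolin. On day 56, compare 24 hours of soup with vehicle, keeping forskolin equal in both.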